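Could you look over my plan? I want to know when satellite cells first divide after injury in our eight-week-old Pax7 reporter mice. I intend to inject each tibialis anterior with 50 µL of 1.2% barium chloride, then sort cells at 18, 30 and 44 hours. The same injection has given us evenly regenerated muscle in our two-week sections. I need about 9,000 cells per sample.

Inject 10 µL of the 1.2% solution instead. Barium chloride kills satellite cells as well as fibres, and 50 µL removes most by 18 hours and delays division in the survivors. Your yield would be poor and activation would look slow. The difference fades by about day four, so good two-week sections cannot reveal it.

Even at 10 µL, expect to lose about half. Budget 1,800 cells per muscle, or five muscles per sample. This volume is not a proven optimum, so first check absolute yields at 18 and 48 hours against uninjured mice.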